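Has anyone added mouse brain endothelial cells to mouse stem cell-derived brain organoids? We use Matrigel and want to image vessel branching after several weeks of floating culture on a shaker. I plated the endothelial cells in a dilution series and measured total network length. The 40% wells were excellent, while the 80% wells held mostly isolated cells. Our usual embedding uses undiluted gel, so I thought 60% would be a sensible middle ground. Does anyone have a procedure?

Splitting the difference would give too much weight to growth inside the gel and too little to whether the droplets survive. The gel only carries the cells for a while. As it degrades and the organoid grows, they arrive at the tissue surface, build networks there and extend inward. Your isolated cells therefore do not disqualify 80%.

With Geltrex, 80% yields organoid networks in manageable droplets, while 60% is already easy to break. Near 95%, expect wide, sparse, interrupted vessels. These figures have a narrow basis in human cultures, so treat 80% as a starting point to verify with mouse cells and Matrigel.

1. Choose your usual embedding stage. The human timing is day 8, but mouse tissue develops faster.
2. Suspend endothelial cells in their cold medium at 10 million per mL. On ice, add 5 µL to 20 µL of gel per organoid. Mix them in before setting, since seeding onto solid gel gives less stable networks. Keep to 50,000 cells, because tenfold more deposit in layers.
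3. Prepare 70% and 90% versions too, each containing 2,000 cells per µL.
4. Embed on dimpled Parafilm, incubate for 30 minutes at 37°C, and wash gently into anti-adherence-treated six-well plates.
5. Supply one volume of endothelial medium per seven of organoid expansion medium, with VEGF at 50 ng/mL. Leave static for three days.
6. Change to the corresponding maturation mixture and shake near 85 rpm, adjusted for your equipment. Feed every three to four days until your endpoint, which would be day 40 for human organoids.
7. Count unbroken droplets after transfer and during shaking, and follow their area. Denser ones will deliver cells later.
8. Measure CD31 coverage, junction density and free ends on the organoids, and check sections for ingrowth.

Go below 80% only if those networks are inadequate and the softer droplets withstand your handling.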